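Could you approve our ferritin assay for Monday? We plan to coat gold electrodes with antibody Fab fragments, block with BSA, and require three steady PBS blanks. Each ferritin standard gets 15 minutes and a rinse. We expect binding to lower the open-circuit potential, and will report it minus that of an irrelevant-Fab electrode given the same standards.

Your control will be tested in one kind of solution and trusted in another. Whenever a reference moves independently, its movement enters the result. Calcium imagers meet this when the two signals in their ratio fade unequally, so that steady calcium appears to change.

On nanobody-coated gold, proteins can raise a blocked control's potential even though they rinse away, for unknown reasons. I suspect Fab surfaces could too. Your blanks would miss it, and subtraction would exaggerate the fall.

Before Monday, keep spare electrodes overnight at 4 °C in 10 nM lysozyme in 1× PBS, which suppresses the nanobody shift. Run your standards over treated and untreated pairs, plotting each electrode separately. If only treated controls stay within blank variability, and ferritin binding survives, condition every sensing and control electrode.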